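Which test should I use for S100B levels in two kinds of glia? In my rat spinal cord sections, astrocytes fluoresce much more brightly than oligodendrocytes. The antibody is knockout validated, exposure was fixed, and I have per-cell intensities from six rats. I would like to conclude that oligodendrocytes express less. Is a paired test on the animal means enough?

That tests labeling only. A specific antibody can still underdetect protein in one cell type, perhaps through epitope masking, and would do so in every rat. How often this happens is unknown, so check your tissue. Co-stain with an S100B antibody from another host, ideally against a different epitope. Calculate each rat's astrocyte-to-oligodendrocyte ratio separately for each antibody. Claim lower expression only if both point the same way and differ little compared with the effect. Otherwise, write "less intensely labeled," name the antibody, and seek antibody-free evidence.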